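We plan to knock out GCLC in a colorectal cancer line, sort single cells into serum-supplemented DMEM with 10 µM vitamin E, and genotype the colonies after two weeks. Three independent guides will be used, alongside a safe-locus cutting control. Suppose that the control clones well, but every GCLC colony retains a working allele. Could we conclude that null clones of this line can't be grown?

Most people would blame off-target cutting, but three independent guides make that unlikely. My concern is that your protection covers only the best-known consequence of the loss. When a missing molecule has several jobs, covering one can leave cells to die for want of another, so a failed rescue looks like an impossible one.

Here vitamin E guards against ferroptosis, which is expected because GPX4 uses glutathione. If your knockouts die another way, you could abandon clones that a different medium would support.

GCLC-null pancreatic cancer cells can die largely by apoptosis, with no help from vitamin E. Results differ between labs, and for a colorectal line this is only a suspicion. Test it by repeating the sort with 3 mM freshly dissolved reduced glutathione and 100 µM β-mercaptoethanol, keeping both present through expansion. Don't simplify the mixture, since glutathione alone can sustain four days of growth yet give almost no colonies, and its ethyl ester may not refill the pool. If null clones appear, withdraw the supplements for 96 hours and compare vitamin E with 20 µM of the caspase inhibitor Q-VD-OPh. Partial rescue by Q-VD-OPh alone would point to apoptosis.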